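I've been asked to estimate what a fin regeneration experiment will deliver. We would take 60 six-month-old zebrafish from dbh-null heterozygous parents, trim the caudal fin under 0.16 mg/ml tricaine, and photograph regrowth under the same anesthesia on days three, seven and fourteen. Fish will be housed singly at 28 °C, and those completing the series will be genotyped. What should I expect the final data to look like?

To appear in these data, an animal has to get through the same treatment four times, and only then do we learn its group. Any design like that can silently discard a group that tolerates the treatment poorly. The remaining records look tidy, and the missing ones carry no label.

I'd start with about 15 wild types, 30 heterozygotes and 15 homozygotes. With four rounds of anesthesia standing before the genotyping, I expect the last group to come up short. We might decide that the mutants rarely reach adulthood or cannot survive wounding, and their growth curve would describe only survivors.

That expectation comes from a particular observation about this line. Adult dbh homozygotes often die after 0.16 mg/ml tricaine, yet survive 0.08 mg/ml. It is one laboratory's experience, with no explanation, and it predicts nothing about regrowth.

I'll rewrite the plan with buffered 0.08 mg/ml for all fish from the first cut, allowing longer for each to stop responding and moving it straight to fresh water afterward. Repeated exposure hasn't been shown to be safe even at that dose, so I'll review the imaging schedule with our veterinarian. I'll also have a colleague genotype the trimmed tissue from all 60, and compare deaths and recovery times by genotype before the second session.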